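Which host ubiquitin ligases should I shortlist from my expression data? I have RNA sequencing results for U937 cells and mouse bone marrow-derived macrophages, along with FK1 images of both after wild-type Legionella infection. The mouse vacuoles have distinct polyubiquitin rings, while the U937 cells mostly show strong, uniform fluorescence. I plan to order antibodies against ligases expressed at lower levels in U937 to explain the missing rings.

Before shortlisting anything, establish that there is a deficit to explain. FK1 also labels cytosolic polyubiquitin, which can drown out rings. Both hosts normally yield about 55–80% positive wild-type vacuoles when stained intact. Reports of masking conflict for U937 and remain unconfirmed for Drosophila Kc167, so check yours by running wild-type beside translocation-defective dotA bacteria in intact cells. If they separate clearly, trust intact counts. If bright cytosol hides the wild-type signal, gently homogenize both hosts and stain vacuoles from the postnuclear supernatants. Pursue ligases only if a gap survives with working controls.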